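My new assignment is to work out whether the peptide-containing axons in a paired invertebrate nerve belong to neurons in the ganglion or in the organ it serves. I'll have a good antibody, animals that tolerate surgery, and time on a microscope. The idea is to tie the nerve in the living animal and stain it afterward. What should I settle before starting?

A tied nerve can reveal its source by losing stain on the side separated from the cell bodies, without any visible accumulation on the other. With a severing tie, that loss can take days. If I fix tomorrow and hunt for a bright band, I could come away with nothing.

So the interval and the reference matter most. I don't know this peptide's time course, which makes three days my starting point, with a second group held longer. Each animal will keep one nerve intact. I'll process the pair together, hold the imaging settings constant, and compare mean pixel intensity on either side of the knot with the untied nerve, watching for changes in both directions.

A single faded side will send me looking for cell bodies at the opposite end, whereas a brighter side will send me to that end. Unchanged staining means trying a longer wait. Two faded sides could mean injury or mixed origins, and then I'll depend on tracing. I'll reserve several animals for backfilling and immunostaining to identify the cells themselves.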